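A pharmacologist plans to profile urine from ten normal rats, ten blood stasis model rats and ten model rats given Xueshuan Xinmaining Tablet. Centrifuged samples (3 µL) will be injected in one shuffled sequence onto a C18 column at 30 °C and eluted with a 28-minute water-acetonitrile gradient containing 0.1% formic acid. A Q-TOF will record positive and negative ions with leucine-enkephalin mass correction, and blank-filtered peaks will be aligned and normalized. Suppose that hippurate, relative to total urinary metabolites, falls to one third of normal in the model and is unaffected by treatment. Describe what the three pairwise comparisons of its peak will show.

In LC–MS, the area of a compound's peak is approximately proportional to the amount injected, within the detector's linear range. Hippurate is abundant in rat urine, is retained on C18 and gives a strong deprotonated ion at about m/z 178.05. Normalizing to total signal compensates for differences in urine concentration, so its normalized area tracks its share of the urinary metabolites.

Thirty 28-minute runs take about 14 hours per polarity, before blanks and re-equilibration, which is long enough to wonder about drift. Leucine-enkephalin corrects mass accuracy but not sensitivity. To create a group difference, however, drift would have to affect one group more than another, and the shuffled sequence spreads all three across the run. To hide this difference, it would have to add scatter comparable to a threefold change. Sensitivity typically wanders by roughly 10 to 20% over such a batch, and normalization removes much of the shared component. Small retention shifts at a controlled column temperature are handled by alignment. Drift will therefore add a little scatter without changing the comparisons.

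**Model versus normal:** The normalized hippurate peak will be clearly lower in the model rats, with a ratio of about 0.33, or a log2 fold change of about −1.6. With ten rats per group and ordinary biological variation, this should be statistically significant.

**Treated versus normal:** The peak will be lower by about the same amount, again with a ratio near 0.33, and this should also be significant.

**Treated versus model:** The ratio will be close to 1, with overlapping values and no significant difference expected.

Hippurate will thus appear as a marker of the blood stasis model that the tablet does not restore.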